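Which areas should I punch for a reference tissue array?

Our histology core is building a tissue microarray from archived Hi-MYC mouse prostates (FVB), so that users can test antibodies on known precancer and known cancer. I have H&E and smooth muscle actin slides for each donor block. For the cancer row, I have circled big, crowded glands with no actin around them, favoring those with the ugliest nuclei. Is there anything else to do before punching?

Yes, stain a neighboring section for p63 first, or your cancer row may contain plenty of precancer. In these mice, cribriform glands often shed almost their whole muscle coat while still in situ, with basal cells remaining. Punch as cancer only glands that infiltrate stroma or fat and have no p63-positive basal cells at two levels, while nearby benign glands stain properly. Stop ranking by nuclei, too. The earliest invasive nests, which sprout from cribriform glands, look milder than intraepithelial neoplasia does. Give those nests their own row, labeled apparent microinvasion.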